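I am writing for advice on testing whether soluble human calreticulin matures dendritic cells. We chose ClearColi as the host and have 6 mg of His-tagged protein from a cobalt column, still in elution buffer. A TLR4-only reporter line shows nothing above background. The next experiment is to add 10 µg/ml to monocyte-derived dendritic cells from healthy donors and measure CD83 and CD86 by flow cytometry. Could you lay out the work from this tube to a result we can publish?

Put the protein through polymyxin B resin, even though the TLR4 test is negative. ClearColi's lipid IVA does not activate human TLR4, but other bacterial material can accompany the protein and cause modest, believable maturation. The likely culprits are TLR2-stimulating lipoproteins, which may follow lipid IVA onto the resin.

1. Dialyze into 150 mM NaCl with phosphate buffer at pH 7.4. Bring the protein to 1 mg/ml and hold back an untreated aliquot.
2. Measure out 200 µl of resin per milligram, or 1 ml for 5 mg, and wash it twice with endotoxin-free PBS.
3. Keep protein and resin mixing for 8 hours at room temperature. The evidence behind these conditions is limited, so check solubility and recovery on a small portion before committing the rest.
4. Take off the beads, sterile-filter, measure the concentration again, and freeze in aliquots.
5. Prepare matching dilutions of treated and untreated protein spanning 10 µg/ml. Use the new concentration so that losses cannot masquerade as purification.
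6. Apply them to THP-1 NF-κB fluorescent reporters expressing added TLR4, MD2 and CD14, at 50,000 cells in 100 µl. Include buffer, ultrapure LPS and synthetic lipopeptide wells, and read viable cells after 24 hours.

The choice of reporter matters greatly. Cells lacking the added genes may respond briskly to synthetic lipopeptide yet only faintly to these contaminants, probably because CD14 amplifies the response. They could therefore pass a batch that still stimulates dendritic cells.

Move on when treated protein at 10 µg/ml is indistinguishable from buffer. If it stays active, repeat with fresh resin or express it in mammalian cells, which avoids the need for this cleanup.

Finally, run the dendritic cell experiment with either mammalian-expressed calreticulin or an empty-vector preparation taken through every step. A quiet reporter does not prove complete removal, so you need that comparison before crediting calreticulin with any maturation.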